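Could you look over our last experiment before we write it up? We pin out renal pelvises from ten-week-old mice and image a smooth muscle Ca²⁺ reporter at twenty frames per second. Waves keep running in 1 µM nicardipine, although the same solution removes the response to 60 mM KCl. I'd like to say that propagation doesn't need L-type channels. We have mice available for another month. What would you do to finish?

I would hold that sentence, because 1 µM isradipine might have led you to the opposite one. It can wipe out visible waves in this tissue. Nicardipine may be leaving the less sensitive Cav1.3 channels working, whereas isradipine may be hitting T-type channels too. Your KCl control proves drug activity, but depolarisation enhances block, so it cannot vouch for spontaneous waves.

Spend the month on four groups: nicardipine, isradipine, the selective T-type inhibitor TTA-A2, and parallel vehicle. Start with three mice each as a pilot. Apply 1, 10 and 100 nM, then 1 and 10 µM, waiting ten minutes and filming five each time. Measure how often, how brightly and how far waves travel, and watch for contractions after fluorescence fades.

Should both dihydropyridines work below micromolar levels, you have support for L-type dependence. Should only isradipine work, write "isradipine-sensitive waves" and offer block of Cav1.3, T-type channels, or both as untested explanations. A TTA-A2 response would strengthen the case for T-type involvement, though pinning down isradipine's target would need genetics.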